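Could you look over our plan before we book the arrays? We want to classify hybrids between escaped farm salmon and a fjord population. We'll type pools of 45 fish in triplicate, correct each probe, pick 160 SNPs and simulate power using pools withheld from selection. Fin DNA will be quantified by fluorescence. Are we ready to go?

Your confirmation uses the same readout as the thing it confirms, so one distortion could satisfy both. Antibodies from two companies can likewise agree on a wrong protein band, probably because they share a cross-reaction.

Withheld pools are that second antibody. Pooling can inflate Fst despite correction, probably partly by hiding rare shared alleles, so your simulated hybrids would be too easy to classify.

Add individual typing for some pools' members, ideally outside the calibration set. Compare panel Fst from the two methods against one reference population. Then set pooled zeros to 0.025 and ones to 0.975, and shift each population's frequencies toward the other's. Run the power simulation only when Fst has dropped by at least the inflation you found.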